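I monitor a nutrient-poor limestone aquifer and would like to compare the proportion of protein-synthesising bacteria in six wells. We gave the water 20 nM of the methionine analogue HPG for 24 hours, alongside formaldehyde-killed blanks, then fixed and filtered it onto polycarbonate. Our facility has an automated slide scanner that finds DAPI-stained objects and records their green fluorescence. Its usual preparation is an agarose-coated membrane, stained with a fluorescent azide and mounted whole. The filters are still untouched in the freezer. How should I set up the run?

A quick run with that preparation would probably report living, working cells as inactive, especially in the slowest wells. The scanner can only score signal that rises above background. Agarose applied before the click reaction roughly doubles that background, the membrane adds its own glow, and ordinary azide may reveal only half the labelled cells. Scanning more fields cannot remove this bias.

1. Cut wedges from the uncoated samples and blanks. Fixed cells appear to need no enzyme treatment for clicking.
2. Use Alexa Fluor 488 picolyl azide, which chelates copper and reacts more efficiently. Extra copper or ordinary azide is no substitute. Give each wedge 300 µl of fresh copper click mixture containing 5–10 µM dye for 30 minutes at room temperature in darkness.
3. Rinse three times in about 20 ml of ultrapure water, then dry at 37 °C for 10 minutes.
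4. Leave agarose out unless you add CARD-FISH. In that case, embed now in 0.1% low-melting agarose, permeabilise and hybridise, after piloting for loss of cells and signal.
5. Place the wedges cell-side down on slides thinly coated with 3% gelatine, let them dry and peel away the membranes. Background should fall to about a third. Avoid freeze transfer, which can lose half the cells.
6. Stain with DAPI, compare counts with those from untransferred wedges and inspect the peeled membranes, because fragments can inflate apparent recovery.
7. Disable automatic exposure. Start near two seconds, check saturation and hold one setting for all wells and blanks. Collect at least 800 cells per replicate.
8. Accept only green signals that coincide with DAPI, with a cutoff passing under 2% of killed cells. Divide positives by DAPI cells for each well.

The supporting evidence is limited and marine, so try one well first, and check background and reagents before calling any well inactive.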